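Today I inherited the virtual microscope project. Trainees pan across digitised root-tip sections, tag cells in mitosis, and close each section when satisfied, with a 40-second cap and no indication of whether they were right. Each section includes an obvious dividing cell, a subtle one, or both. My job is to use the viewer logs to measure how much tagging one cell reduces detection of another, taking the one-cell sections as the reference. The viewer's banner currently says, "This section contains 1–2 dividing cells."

I should change the banner to "There may be zero, one or two dividing cells," and let trainees close a section untagged. Mixing in sections without mitoses will keep that truthful. Panning involves the same stopping decision as scanning a still picture. With a cell guaranteed and no feedback, trainees will keep travelling until their first tag and then relax. My reference accuracy would climb without a matching gain on pairs, exaggerating the loss. I have no direct evidence for this viewer, so I will examine early logs for untagged sections that nearly always reach the cap.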